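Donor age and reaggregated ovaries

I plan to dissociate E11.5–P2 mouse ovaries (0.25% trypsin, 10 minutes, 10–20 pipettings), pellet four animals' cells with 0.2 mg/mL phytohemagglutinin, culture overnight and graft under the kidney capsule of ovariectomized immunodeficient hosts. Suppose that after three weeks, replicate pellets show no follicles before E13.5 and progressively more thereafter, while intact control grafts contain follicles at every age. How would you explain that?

Follicle formation requires oocytes and pregranulosa cells to associate and signal to each other. Dissociation breaks their existing contacts, so your pellets test whether cells of each age can rebuild that relationship. The intact grafts show that even the youngest ovaries can survive, mature and make follicles in these hosts within three weeks. The early failure therefore depends on taking the tissue apart.

Could older ovaries just resist trypsin and carry intact tissue into the pellet? That would require substantial fragments to survive at E13.5 but not a day earlier. Fetal ovaries on both sides of that boundary are tiny and soft, and ten minutes in 0.25% trypsin with pipetting should disperse them readily. They also have no follicles to carry over, since assembly begins around birth. A few fragments might add to the neonatal counts, but would not explain an onset at E13.5.

The timing instead matches a developmental transition. Around E13.5, female germ cells begin entering meiosis, while their supporting cells are differentiating toward a granulosa fate. Cells separated earlier probably lose interactions they still need, although this design does not identify which partner is limiting.

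The best explanation is that ovarian cells acquire the ability to rebuild follicles in a stage-dependent way. Before about E13.5 they need undisturbed germ cell and somatic cell organization, and afterward they become progressively better able to reassociate and form follicles.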